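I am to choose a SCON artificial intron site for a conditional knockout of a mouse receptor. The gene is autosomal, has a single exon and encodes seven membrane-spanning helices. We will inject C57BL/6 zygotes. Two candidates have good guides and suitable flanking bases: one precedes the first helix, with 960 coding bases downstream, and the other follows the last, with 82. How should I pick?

Either way, I am adding a splice donor that outlasts recombination. A leftover donor can reach a later acceptor and cut out whatever lies between. In an internal exon, that can remove both the cassette's stops and the exon's remainder. Labs see different outcomes, so in such a gene I would check the remainder's junction with the next exon, and reject 960 for being divisible by three.

But this event needs a next exon, and my gene has none. With no downstream native acceptor, that skipping isn't expected, and divisibility gives me no reason to favour 82.

The usual preference for early truncation therefore applies. Stops at the late site would spare all seven helices. I'll take the early site and validate the line in the ordinary way.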